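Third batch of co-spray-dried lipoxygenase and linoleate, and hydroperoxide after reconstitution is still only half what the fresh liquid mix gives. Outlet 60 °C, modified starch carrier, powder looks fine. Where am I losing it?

Most likely in the feed tank, assuming they share one. In order, I'd suspect:

1. Hydroperoxide forms early, then decomposes during drying. Use ice-cold, nitrogen-purged feed, adding enzyme last, or a three-fluid nozzle with linoleate inside and enzyme outside. That should limit reaction in the droplet core, which stays wet longest. Try the reverse too, since linoleate micelles diffuse slowly and the droplet surface may damage lipoxygenase.
2. Atomisation inactivates the enzyme. Replace half the starch with trehalose and add 0.05% polysorbate 20.
3. Starch traps the linoleate. If adding starch also suppresses your fresh mix, switch to gum arabic.

Reconstitute three portions with good aeration, adding fresh enzyme, fresh linoleate or nothing. Rescue by enzyme means inactivation, while rescue by linoleate means spent or trapped substrate. Check the feed for early hydroperoxide too, using xylenol orange, since some breakdown products also absorb at 234 nm.

Failing that, dry them separately, blend, and store cold under nitrogen.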